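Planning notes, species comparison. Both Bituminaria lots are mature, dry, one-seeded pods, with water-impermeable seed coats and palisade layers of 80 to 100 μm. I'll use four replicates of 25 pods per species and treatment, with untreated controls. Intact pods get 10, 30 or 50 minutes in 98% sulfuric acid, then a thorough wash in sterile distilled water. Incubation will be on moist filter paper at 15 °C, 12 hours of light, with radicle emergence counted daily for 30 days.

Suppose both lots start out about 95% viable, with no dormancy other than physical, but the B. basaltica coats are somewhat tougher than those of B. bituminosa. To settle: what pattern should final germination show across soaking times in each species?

The pods go in intact, so the acid must work through the fruit wall before it reaches the palisade layer. That bears on whether the longest soak could kill embryos and leave dead seeds looking dormant. Serious injury would need acid to pass through both barriers in most seeds within 50 minutes. Hard legume seeds commonly tolerate soaks of this order even without a pod, and the wash ends the exposure. Too little scarification at 10 minutes is much more likely than substantial killing at 50.

Expected pattern: untreated controls germinate poorly, because few seeds can take up water. Final germination rises from 10 to 30 to 50 minutes in both species, levelling off only if it approaches the 95% viability ceiling. B. bituminosa responds earlier and may gain little after 30 minutes. B. basaltica lags at the shorter soaks and should do best at 50 minutes, with the gap narrowing if B. bituminosa has plateaued. Pods that fail to germinate should mostly contain hard, unswollen seeds that are still dormant.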